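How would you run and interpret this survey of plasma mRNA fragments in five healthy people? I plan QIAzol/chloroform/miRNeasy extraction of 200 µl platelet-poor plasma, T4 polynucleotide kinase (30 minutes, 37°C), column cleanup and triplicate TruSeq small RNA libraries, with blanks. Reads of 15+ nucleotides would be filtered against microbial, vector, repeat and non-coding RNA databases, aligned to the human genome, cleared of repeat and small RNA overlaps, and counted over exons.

Your kinase step makes fragments with 5′ hydroxyls or 3′ phosphates ligatable, provided ATP is present. It also recovers abundant ribosomal and Y RNA fragments, so sequence deeply and expect mRNA to be a small minority.

The comparison I would examine is plasma against blanks. Blanks share reagent contaminants but lack donor DNA and the complex pool of short sequences that can misalign, so neither error cancels by subtraction. For DNA to dominate, however, it would have to survive both acidic phenol partitioning and a ligation chemistry that favours RNA, which is unlikely. Chance matches matter near 15 nucleotides, but fall steeply with length, and your filters remove their main sources. Both errors should populate introns and antisense strands too, whereas real fragments should strongly favour sense exons.

I would run it as planned, with consistent, prompt plasma preparation, keeping strand information and counting unique alignments. Compare sense exonic density with antisense and intronic density, and confirm that leading genes persist using reads of roughly 20 nucleotides or more. You should find real, reproducible mRNA fragments, many from blood cells and highly expressed genes. Interpret the counts as relative abundances of surviving, ligatable fragments, which need not reflect intact transcripts or tissue expression levels.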